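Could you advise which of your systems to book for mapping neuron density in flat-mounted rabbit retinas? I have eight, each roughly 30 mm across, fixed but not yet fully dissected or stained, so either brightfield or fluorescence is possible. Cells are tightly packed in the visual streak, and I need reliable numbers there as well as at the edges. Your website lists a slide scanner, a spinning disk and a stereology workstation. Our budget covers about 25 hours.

Book the stereology workstation and stain with cresyl violet. You can focus through crowded cells at high magnification and sample the whole retina without imaging all of it, and the slides won't fade between sessions.

Allow three hours for training and a pilot, two and a half per retina, and two in reserve. Outline at low power, then count with a 60x oil objective at about 200 sites. Start with a 1.5 to 2 mm grid and 150 µm frames peripherally, if the field allows, and treat the streak separately with a 0.5 mm grid and 50 µm frames. Adjust after the pilot for a coefficient of error below 0.1, adding a few closely spaced transects to catch the peak.

Prepare one retina first. Remove the vitreous thoroughly, since remnants block staining, and mount ganglion cell side up on a 50 by 75 mm slide, checking that it fits the stage holder. Before using booked time, check that the streak is as well stained as the edges, since faint cells get missed however finely you sample. Expect the myelinated medullary rays to obscure some cells.

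If you need ganglion cells specifically, RBPMS immunofluorescence avoids confusion with displaced amacrines. In that case choose the spinning disk, take stacks on a similar grid and count offline, which is also the fallback if live counting proves too slow. The scanner is useful for outlines, but I wouldn't rely on it to separate cells in the streak.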